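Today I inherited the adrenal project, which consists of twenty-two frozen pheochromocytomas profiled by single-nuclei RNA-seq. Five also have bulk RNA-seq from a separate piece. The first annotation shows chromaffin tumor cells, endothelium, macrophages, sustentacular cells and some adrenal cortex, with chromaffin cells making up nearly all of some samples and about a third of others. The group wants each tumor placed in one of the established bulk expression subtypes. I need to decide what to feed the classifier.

That swing in chromaffin content matters. It may reflect sampling and nuclear recovery, so pooling everything need not recreate bulk tissue and could pull tumors toward references with similar normal cells. I will identify neoplastic nuclei by markers and inferred copy number, drop the rest, including diploid sustentacular cells, and sum raw counts per tumor. Those sums get normalized, platform-corrected and projected onto the reference. All-nuclei sums will serve only for comparison. Experience elsewhere is mixed, so I will check which version lands nearer its partner in my five bulk pairs.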